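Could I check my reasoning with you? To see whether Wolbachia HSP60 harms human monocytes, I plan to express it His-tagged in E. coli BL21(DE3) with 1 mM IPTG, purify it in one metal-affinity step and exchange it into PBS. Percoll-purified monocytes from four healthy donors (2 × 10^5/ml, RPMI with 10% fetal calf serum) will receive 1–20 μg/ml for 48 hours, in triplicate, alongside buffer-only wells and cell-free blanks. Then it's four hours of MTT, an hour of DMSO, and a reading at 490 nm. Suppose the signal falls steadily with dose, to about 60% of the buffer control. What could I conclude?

I start with what MTT measures, which is the number of cells retained in the well multiplied by their reducing activity. Blood monocytes barely divide, so a fall would mean death, lower metabolism or cell loss, and I wouldn't call it growth inhibition.

My first worry is endotoxin, since a single metal-affinity step from E. coli will almost certainly leave enough to stimulate monocytes, and its dose will rise with the protein's. But what would I see if HSP60 were inert and endotoxin acted alone? Cultured monocytes undergo some spontaneous apoptosis, and endotoxin generally rescues and activates them. I would therefore expect a steady or higher signal, probably levelling off at low doses. To explain a progressive 40% loss, it would have to act strongly against its usual direction. It seems likelier to hide some harm, although it would seriously confound any cytokine measurements.

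Could living cells be lost when I remove the medium before adding DMSO? Treatment would have to dislodge roughly two fifths of them, whereas activation usually makes monocytes stickier. Spinning the plate and looking at the wells first should cover that. I also wonder about residual imidazole or nickel, but a thorough exchange into PBS followed by dilution into medium should leave both far below harmful levels.

I would conclude that the preparation lowers the monocytes' viable metabolic activity in a dose-dependent way, by about 40% at the top dose. Harm from the protein is the likeliest reading, and endotoxin alone is a poor explanation. I couldn't yet say that 40% of the cells had died, or that they died by apoptosis. For that I would add cell counts with annexin V and a membrane-impermeant dye, and an empty-vector preparation would firm up the attribution to HSP60 itself.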